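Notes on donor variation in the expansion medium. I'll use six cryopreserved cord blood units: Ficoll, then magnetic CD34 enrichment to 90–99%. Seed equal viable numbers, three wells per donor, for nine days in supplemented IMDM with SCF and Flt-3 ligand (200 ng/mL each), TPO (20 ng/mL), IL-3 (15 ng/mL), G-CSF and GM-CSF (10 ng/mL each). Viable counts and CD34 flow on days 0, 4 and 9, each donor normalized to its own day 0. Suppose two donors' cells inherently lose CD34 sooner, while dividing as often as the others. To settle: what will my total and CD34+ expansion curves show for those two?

Their total expansion curves should track the other four, while their CD34+ curves fall below, probably most clearly by day 9.

Equal division gives equal total growth, since cells losing CD34 still count as viable. CD34+ expansion is total expansion multiplied by the final CD34+ fraction over the starting fraction. Half the retention therefore gives half the CD34+ expansion, though absolute numbers may still rise.

Freezing could cause a short initial lag, but all six units share it and each is normalized to its own viable starting count, so the comparison holds. Plot total fold expansion, CD34+ percentage and CD34+ fold expansion separately for each donor.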